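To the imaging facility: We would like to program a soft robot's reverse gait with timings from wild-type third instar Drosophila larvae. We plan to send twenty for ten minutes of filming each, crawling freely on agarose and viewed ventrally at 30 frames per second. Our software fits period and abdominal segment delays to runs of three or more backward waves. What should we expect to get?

Reply: Camera speed is the usual concern, but your frame rate puts about five frames within each segment's delay, which is adequate.

I am more concerned that the fit needs repetition from a behaviour that nothing in the session prompts. An action that appears only occasionally, and stops almost at once, leaves little rhythm to measure however good the footage. Larvae on agarose go backward less than 1% of the time, rarely for more than two waves. Expect hours of video and almost nothing your software accepts.

We suggest tying one filament teased from dental floss around each thorax, ahead of the first abdominal denticle band, and leaving it there. This induces bouts of 3–10 backward waves, although nobody knows why. We would pilot the tightness, aiming to indent without cutting, then wait 30 seconds, film for 1–2 minutes and keep the straight bouts.

You should then see a period near 1.8 seconds and a delay of roughly a tenth of a cycle per segment. The evidence is modest, but those phase lags are not detectably different from the isolated nervous system's. Spontaneous speed may differ, so label your timings as constriction-induced backward crawling.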